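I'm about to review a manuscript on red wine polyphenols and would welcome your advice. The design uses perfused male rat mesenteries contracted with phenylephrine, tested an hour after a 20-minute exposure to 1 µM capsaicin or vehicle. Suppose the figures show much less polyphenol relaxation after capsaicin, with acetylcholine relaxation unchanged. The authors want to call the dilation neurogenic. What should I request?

Ask for a separate test of endothelial nitric oxide (NO). Capsaicin releases calcitonin gene-related peptide (CGRP) from sensory nerves, and this nearly abolishes acetylcholine-evoked NO within an hour. A prostanoid compensates by then, so their control would look normal anyway. Polyphenols that need endothelial NO could give these figures without acting on nerves.

Request the following in capsaicin and time-matched vehicle beds, at the hour mark.

1. Perfuse 10 µM indomethacin for 15 minutes and maintain it. KCl alone leaves the masking intact.
2. Contract with 70 mM KCl, substituted for equimolar sodium.
3. Apply 100 nM acetylcholine for one minute, expressing relaxation as a percentage of the pressure rise.
4. If relaxation falls, apply the NO donor SNAP at 300 nM for two minutes. A normal response indicates an endothelial deficit.

Preserved acetylcholine relaxation would support their reading. Otherwise they need evidence without capsaicin, such as phenol denervation. Blockade by 300 nM CGRP(8–37) would show receptor involvement, including direct receptor activation. Until then, ask them to replace "neurogenic" with "capsaicin-sensitive."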